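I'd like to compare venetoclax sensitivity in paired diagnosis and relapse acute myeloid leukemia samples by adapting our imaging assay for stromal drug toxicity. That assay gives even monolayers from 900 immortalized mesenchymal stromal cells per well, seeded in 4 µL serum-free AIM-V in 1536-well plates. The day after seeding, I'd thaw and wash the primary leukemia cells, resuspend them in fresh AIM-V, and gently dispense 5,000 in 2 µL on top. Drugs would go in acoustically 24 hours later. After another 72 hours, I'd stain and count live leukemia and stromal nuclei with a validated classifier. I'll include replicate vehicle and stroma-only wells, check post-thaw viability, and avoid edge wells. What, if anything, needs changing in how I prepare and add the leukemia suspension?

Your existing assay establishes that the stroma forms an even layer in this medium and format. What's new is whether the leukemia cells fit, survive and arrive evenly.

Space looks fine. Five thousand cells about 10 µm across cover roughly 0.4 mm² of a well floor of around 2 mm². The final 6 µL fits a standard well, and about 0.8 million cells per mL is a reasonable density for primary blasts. Fitting on the layer is only useful if the layer stays put, though, and your even monolayers were all obtained without leukemia cells. Blasts bind to stroma and release factors of their own, which might loosen its hold in serum-free medium however gently you dispense. If one member of a pair did that, the resulting counting errors could pass for a change in venetoclax sensitivity.

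No calculation tells you whether this will happen or how to prevent it. Limited experimental evidence indicates that fresh-medium additions sometimes produce holes and then mixed clumps, while stroma-only wells remain intact. The same evidence suggests that carrying the blasts in medium conditioned by stroma reduces the problem without evidently shifting drug responses. Why it helps is unsettled, and it does not prevent every failure.

Start spare stromal dishes about six days ahead, and switch them to AIM-V, after a PBS rinse, three days before thawing. Spin that medium clear and use it in place of fresh AIM-V for every diagnosis and relapse suspension. Keep the 5,000 cells in 2 µL and leave the original medium in the wells. A quick look at the cocultures before drugs go in, and again in the final vehicle images, will show whether the layer held.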